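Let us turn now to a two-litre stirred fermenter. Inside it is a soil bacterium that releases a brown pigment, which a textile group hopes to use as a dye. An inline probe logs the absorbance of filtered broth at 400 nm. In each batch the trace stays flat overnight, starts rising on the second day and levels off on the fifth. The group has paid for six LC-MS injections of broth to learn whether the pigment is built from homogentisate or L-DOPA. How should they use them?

They should cluster them where the trace first leaves the baseline. You may be drawn to the steep part, where colour is forming fastest. But the probe sees pigment, and pigment lags behind its precursor. Homogentisate, or HGA, probably oxidizes quickly, and its products continue to polymerize. The broth can therefore darken for days with hardly any free HGA in it. A mass spectrometer cannot find what has already gone.

First, use earlier batches to predict the onset. Draw broth about 12 and 6 hours before it, immediately at the first real rise, and 6, 12 and 24 hours afterwards. If you could afford only one injection, you would keep the sample from the first rise. Half a day on either side, the signal may be very small.

Second, process each sample as you draw it. Spin at 16,000 × g for ten minutes, add 100 microlitres of glacial acetic acid per millilitre of supernatant, spin again and store at −20°C.

Third, dilute threefold in 10 millimolar acetic acid and pass through a 0.45 micrometre filter.

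Fourth, inject 20 microlitres onto a C18 column, 4.6 by 250 millimetres with 5 micrometre particles. Run 90% 10 millimolar acetic acid and 10% methanol at one millilitre per minute, splitting the flow if your source requires it.

Fifth, use negative-ion electrospray to look for m/z 167 for HGA and 196 for L-DOPA, matching retention times to standards.

Finally, interpret with care. L-DOPA can occur in cultures that never brown, so its presence alone proves little. HGA points to pyomelanin, and the strongest confirmation is that deleting *hppD* removes HGA and colour while complementation restores both.

This timing is known mainly from one *Aeromonas* strain in shaken culture. Your six samples are also your check on whether this organism behaves the same way.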